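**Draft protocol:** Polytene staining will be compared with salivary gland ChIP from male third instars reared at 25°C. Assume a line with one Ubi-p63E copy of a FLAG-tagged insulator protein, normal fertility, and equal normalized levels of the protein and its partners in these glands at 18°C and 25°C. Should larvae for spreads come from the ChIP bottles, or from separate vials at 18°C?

**Comments:** The second option combines data from differently reared animals, which misleads when rearing changes protein dose and hence site occupancy. Ubi-p63E constructs can do this. MSL1 and MSL2 expressed together at 86Fb are higher in females at 18°C than at 25°C, an unexplained reversal of the GAL4/UAS trend, so cool spreads might show sites that warm ChIP samples lack.

In your line, though, levels match in the very sex, stage and tissue being assayed. There is no dose gap to justify giving up the better chromosomes of cool-grown larvae.

1. Raise larvae for spreads in uncrowded vials at 18°C.
2. Keep the ChIP bottles at 25°C.
3. Dissect male third instars from each, and compare bands with peaks as usual.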